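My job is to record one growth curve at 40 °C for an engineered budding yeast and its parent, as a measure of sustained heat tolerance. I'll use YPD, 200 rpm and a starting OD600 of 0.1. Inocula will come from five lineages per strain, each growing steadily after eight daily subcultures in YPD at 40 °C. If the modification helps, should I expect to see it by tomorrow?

One short test makes me wonder what the cells bring with them, since earlier culture can leave lasting effects. Unpurified stem-cell-derived heart cells replated late tend, for unknown reasons, to conduct badly even after recovery. In yeast just moved from 30 °C, a heat benefit can go unseen for two days, possibly owing to inherited enzymes and lipids.

But that requires a recent cool past, and mine will have none. They'll already be stable in the same medium at the same temperature, with anything made at 30 °C long since diluted away. I therefore expect any appreciable benefit to show in this curve. I'll inoculate at 0.1, follow the ten flasks for 24 hours, and compare the strains with each lineage as one replicate.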